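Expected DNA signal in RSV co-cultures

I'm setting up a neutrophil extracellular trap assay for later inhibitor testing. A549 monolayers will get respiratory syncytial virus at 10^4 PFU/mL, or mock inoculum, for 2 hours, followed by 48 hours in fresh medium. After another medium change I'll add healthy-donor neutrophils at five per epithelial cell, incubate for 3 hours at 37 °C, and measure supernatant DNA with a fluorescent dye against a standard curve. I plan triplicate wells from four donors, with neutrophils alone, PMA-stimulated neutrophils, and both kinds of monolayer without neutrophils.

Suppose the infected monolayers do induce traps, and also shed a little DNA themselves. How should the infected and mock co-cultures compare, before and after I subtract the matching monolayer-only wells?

Your last medium change removes DNA accumulated over 48 hours, so the monolayer-only wells measure just three hours of shedding, as they should. The medium itself can matter, because phenol red can reduce fluorescence and serum nucleases can degrade traps. Both groups share these effects, so they should mainly change the size of the signal. Use the same low-serum or serum-free medium throughout, including for standards.

The monolayer and plastic also hold on to sticky traps, so supernatant sampling will miss some. That would erase the difference only if almost nothing came free. Keep pipetting consistent, and use a brief, uniform nuclease release if the signal is weak. PMA on bare plastic confirms responsiveness but does not calibrate recovery from a monolayer.

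Finally, neutrophils may damage infected cells and release epithelial DNA that the monolayer-only wells cannot capture. The dye would count it, inflating the corrected difference without reversing it. A myeloperoxidase–DNA assay or imaging would be useful before you attribute inhibitor effects specifically to traps.

On your assumptions, infected co-cultures should read higher than mock both before and after subtraction. Subtraction lowers both values and narrows the gap slightly, by the extra DNA that infected monolayers shed on their own. Corrected mock should sit near neutrophils alone, while corrected infected wells remain clearly above it.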